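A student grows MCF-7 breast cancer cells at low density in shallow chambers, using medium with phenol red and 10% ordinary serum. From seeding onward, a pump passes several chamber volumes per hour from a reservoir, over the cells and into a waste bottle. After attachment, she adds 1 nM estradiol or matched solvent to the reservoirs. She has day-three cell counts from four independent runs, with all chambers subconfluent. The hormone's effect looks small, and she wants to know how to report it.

**1. When can the culture conditions hide an estradiol growth response?**

This happens when breast cancer cells sit in the same medium for days, especially at high density. Secreted factors appear to build up, promote growth and blunt the response. Such cultures need sparse seeding and complete daily replacement of medium and treatment, since adding hormone leaves those factors in place.

**2. Does that concern apply to these chambers?**

It does not. The medium passes over the cells once and goes to waste, so it is renewed many times a day and has no chance to become conditioned. Adding estradiol to the reservoir was appropriate, and she has no reason to repeat the work with manual medium changes.

**3. How should she analyze and report the counts?**

She should proceed as usual. For each run, she divides the mean estradiol count by the mean vehicle count. She then averages the four log ratios, calculates a confidence interval and converts back to fold change. She can report that estimate, however small, as the response of her cells in this medium under flow.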